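Why would a DNA-removal column leave DNA behind? I have been reading that in sputum extracts, tough bacteria probably stay intact, so their DNA is never exposed to the column. Beating them with beads first solves the problem. My general note is that a step can act only on material that reaches it.

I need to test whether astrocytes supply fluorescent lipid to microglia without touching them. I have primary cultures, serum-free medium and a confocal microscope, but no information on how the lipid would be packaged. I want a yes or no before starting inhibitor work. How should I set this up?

Separating cells usually means adding a wall, which may confine more than I intend. A 0.4 µm insert would be my bacterial envelope, and the microglia my column. Large vesicles or droplets might stay upstairs, giving me a false no. Breaking things open would destroy my separation, so I need a detour.

Conditioned medium can reveal transfer that inserts miss, although I can only suspect this for astrocytes. I will run both. After 24 hours, I will clear medium from labeled, washed donors at 300 × g for five minutes, keep any floating lipid, and apply it fresh and unfiltered. If only that works, I will look for large carriers.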